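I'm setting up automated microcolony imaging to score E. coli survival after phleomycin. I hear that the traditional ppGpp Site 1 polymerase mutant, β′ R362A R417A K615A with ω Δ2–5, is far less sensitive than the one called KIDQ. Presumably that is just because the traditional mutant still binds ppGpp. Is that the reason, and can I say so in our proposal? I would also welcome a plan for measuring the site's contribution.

You can state the difference as fact, but present your explanation as a hypothesis. The traditional allele has a comparatively small effect on phleomycin survival, while KIDQ approaches complete ppGpp loss. KIDQ's sensitivity comes mainly from the failure of its elongating polymerase to bind or respond appreciably to ppGpp.

The reason for the traditional allele's mildness is less secure. It leaves most guanine contacts in place, so continued binding is plausible. KIDQ polymerase also moves a little faster, which might contribute to the gap, although the mutation does not further sensitize cells that have no ppGpp.

I would proceed as follows.

1. Construct KIDQ by replacing β′ K615, I619, D622 and Q623 with alanines. Retain normal ω.

2. Assemble matched wild-type, KIDQ, ΔrelA ΔspoT and KIDQ ΔrelA ΔspoT strains. Carry the traditional mutant as an extra if you want to pursue your hypothesis.

3. Find phleomycin doses at which even the most sensitive strain forms countable microcolonies. Two empty fields cannot tell you whether two strains are equally sensitive.

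4. Normalize each strain to its untreated control. Expect KIDQ to lie near the null, and the combined strain to match the null.

5. Before interpreting the traditional mutant, assay its elongation complexes beside wild type and KIDQ. Mix 0.1 µM radiolabeled ppGpp with 0.1–12.5 µM complex and spot onto nitrocellulose. Clear binding would support your idea. A blank would not refute it, because this range fails to saturate even wild type and more concentrated complex precipitates.

6. If that leaves the matter open, measure ppGpp-induced pausing with the same three enzymes to look for a retained response.

Write that the traditional allele may retain binding, and base the proposal's estimate of Site 1's contribution on KIDQ.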